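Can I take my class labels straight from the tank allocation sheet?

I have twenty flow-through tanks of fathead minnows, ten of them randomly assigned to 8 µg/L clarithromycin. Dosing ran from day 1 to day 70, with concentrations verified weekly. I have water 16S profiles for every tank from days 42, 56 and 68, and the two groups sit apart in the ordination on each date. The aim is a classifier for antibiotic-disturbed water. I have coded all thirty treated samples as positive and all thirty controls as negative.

Labelling by allocation is the usual approach, and it goes wrong when treated water is sampled before a shift has developed or after it has faded. Low doses can take two weeks to show, and water can resemble controls within a week of washout even though skin remains altered. Your dosing ran to day 70, however, so every sample comes from ongoing exposure at least six weeks in. The groups also separate on each date. Your labels are fine, and you can proceed normally.

1. Keep all thirty treated samples as disturbed and all thirty controls as undisturbed. There is no reason to drop a date or create an uncertain class.

2. Apply your usual quality control, removing failed libraries and contaminants identified from blanks. Convert the counts to relative abundances or log ratios in the same way for every sample.

3. Divide the tanks into five folds, each containing two treated and two control tanks. Keep all three samples from a tank together, so that the model cannot score well just by recognising a tank it has already seen.

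4. Fit a simple classifier, such as penalised logistic regression, on four folds and predict the fifth. Do any taxon filtering, tuning and threshold selection within the training folds. Repeat until every tank has been predicted.

5. Report sensitivity, specificity and the area under the ROC curve from those held-out predictions. Calculate uncertainty by resampling whole tanks, since you have twenty independent units.

6. Refit on all the tanks to obtain the final model.

Describe the result as a detector of disturbance during sustained exposure at this concentration. If you later want to use it in the first days of contamination or after the drug is withdrawn, collect treated and control water from those periods and test it there.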